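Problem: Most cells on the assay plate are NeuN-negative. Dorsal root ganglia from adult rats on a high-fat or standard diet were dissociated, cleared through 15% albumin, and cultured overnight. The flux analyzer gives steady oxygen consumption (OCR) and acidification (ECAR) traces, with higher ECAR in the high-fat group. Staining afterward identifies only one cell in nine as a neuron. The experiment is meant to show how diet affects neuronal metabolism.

Explanation: This proportion is normal. It is tempting to assign much of the ECAR to glycolytic glia, but the far larger neurons can dominate both signals. Purifying adds handling and may discard large neurons. Direct evidence is sparse, so measure the contribution in your preparation.

Action:

1. Seed extra wells from both diet groups on uncoated plastic.

2. Shortly afterward, flush them several times with medium. Neurons detach easily, while other cells stick. Use staining to tune the delay and number of washes.

3. Run these wells beside untouched ones the next day, with matching injections.

4. Count with NeuN and DAPI. A low signal is informative only if many non-neuronal cells remain.

5. Subtract background, divide the flushed rate by the untouched rate, and multiply by the untouched-to-flushed ratio of non-neuronal counts. Calculate this share for OCR and ECAR, both basal and stimulated. Residual neurons push it upward.

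Decision: Keep the mixed culture if the share cannot plausibly account for the diet effect, and confirm similar neuronal proportions between groups. Otherwise, enrich or label the results as mixed-culture rates.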